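A hasty crystallographer, seeing a phosphate in the binding groove of the protein 14-3-3, assigns it to the peptide fused on for that purpose. Yet the groove can hold the connecting linker, lying backwards, probably because the kinase supplied to phosphorylate the peptide also modifies the linker.

An enzymologist can be misled too. Extra iron, added to support an oxygenase, can replace its peroxide product with an isomer, probably by breaking the oxygen–oxygen bond. In both cases, something included to do one job yields a molecule that nobody ordered.

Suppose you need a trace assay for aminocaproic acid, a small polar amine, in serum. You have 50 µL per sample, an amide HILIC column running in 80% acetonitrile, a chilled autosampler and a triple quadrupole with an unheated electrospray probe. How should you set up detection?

The source, like the kinase and the iron, has one assigned job, which is adding a proton. It can also attach acetonitrile. With the related drug tranexamic acid, raising nebulizing gas and LC flow on an unheated probe can move nearly all the signal into that adduct, and strong drying may not reverse this. For aminocaproic acid this is only a suspicion, but choosing [M+H]⁺ unseen could make low samples look empty. Unlike the wrong isomer, however, an adduct can still report the quantity you want, so test it as a precursor.

1. Inject a standard through the column and scan for both m/z 132 and its adduct at 173.
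2. Record both intensities at 1 to 3 L/min nebulizing gas and 0.1 to 0.4 mL/min LC flow. Total signal can rise while [M+H]⁺ falls.
3. If the adduct dominates despite strong drying, select it with a skeletal fragment. Keep [M+H]⁺ if it performs better in serum.
4. Fix the settings and calibrate against the matching ion of an isotope-labelled standard.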